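Imaging an inactive Parkin mutant is meant to show whether this enzyme needs catalysis to build up on damaged mitochondria. Normally it does. But I read that a tag that pairs up, such as GST, restores the build-up, probably because every molecule that lands brings another along.

My other reading concerns DNA binding. A tag can leave a full-length protein working yet handicap a version missing one domain, probably by getting in the way of a second binding patch. So a tag can either supply an ability or remove one, depending on its carrier.

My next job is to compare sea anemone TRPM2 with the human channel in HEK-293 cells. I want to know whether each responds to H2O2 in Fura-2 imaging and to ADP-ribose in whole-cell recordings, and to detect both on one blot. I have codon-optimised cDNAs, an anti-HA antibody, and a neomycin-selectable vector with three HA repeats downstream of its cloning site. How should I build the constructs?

I would be putting one addition on two different proteins, and it could alter different contacts in each. Identical tagging therefore wouldn't guarantee a fair comparison. Here the repeats would adjoin the NUDT9H domain, which the human channel needs for gating and the anemone channel apparently uses to degrade ADP-ribose.

I couldn't deduce the directions, but they are known. Like Parkin, the anemone channel gains something: with triple HA it keeps its ADP-ribose currents and acquires an H2O2 response. Like the truncated protein, the human channel loses out. I could get the species difference backwards.

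Triple HA almost wipes out the human H2O2 response and strongly reduces currents despite surface delivery, probably by disturbing NUDT9H. One copy largely restores human function, while shortening reduces the anemone artefact. I will therefore replace each native stop with one HA and an immediate stop, encoded in the reverse primer. Then I will compare each construct with untagged and mock controls, using H2O2 and 0.2 and 0.6 mM ADP-ribose at matched pipette calcium, and looking for gained responses as well as lost ones.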